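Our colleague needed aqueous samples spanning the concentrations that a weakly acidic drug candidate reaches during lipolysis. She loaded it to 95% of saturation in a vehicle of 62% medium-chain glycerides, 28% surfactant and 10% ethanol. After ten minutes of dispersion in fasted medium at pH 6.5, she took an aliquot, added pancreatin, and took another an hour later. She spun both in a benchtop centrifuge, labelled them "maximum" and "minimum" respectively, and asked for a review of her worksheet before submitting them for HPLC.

The first aliquot is well chosen. An undigested fine emulsion survives benchtop centrifugation, so nearly all its drug can register as aqueous. The second cannot be assumed to be the minimum. In a vehicle this rich in medium-chain lipid and this close to saturation, aqueous drug can collapse within minutes as dense oil and precipitate form. It then climbs back, sometimes most of the way. Early digestion products may briefly overload the medium, though that explanation is unconfirmed. Her tubes could show a convincing difference and still omit the lowest part of the range.

She should repeat the work as follows.

1. If supplies permit, trace the profile at the same drug load and lipase activity, covering dispersion and digestion minutes 5, 10, 15, 30 and 60. A still earlier point helps to locate the exact bottom.
2. Continue to collect the maximum directly before adding pancreatin.
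3. Move the minimum to the lowest point on that profile, or to around 5 minutes if no profile is available. Stop the lipase the moment the aliquot is withdrawn. This is the essential correction.
4. Save some of each aliquot unspun. Give the rest identical treatment, such as 9,800 g for 15 minutes at 37 °C, and keep the pipette out of the oil resting on the pellet.
5. Measure total and aqueous drug, adjust for the enzyme and titrant volumes, and report 100 × aqueous / total.
6. Label the tubes only once the assay puts the first near its total and the second far lower. A failed check calls for another look at the profile, because relabelling cannot supply a sample she never took.

Support for these times is confined to one acid and its salts. She should recheck them for this candidate, and again if she moves to long-chain lipids, fed medium or a heavily loaded lipophilic salt, which may separate even before enzyme is added.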